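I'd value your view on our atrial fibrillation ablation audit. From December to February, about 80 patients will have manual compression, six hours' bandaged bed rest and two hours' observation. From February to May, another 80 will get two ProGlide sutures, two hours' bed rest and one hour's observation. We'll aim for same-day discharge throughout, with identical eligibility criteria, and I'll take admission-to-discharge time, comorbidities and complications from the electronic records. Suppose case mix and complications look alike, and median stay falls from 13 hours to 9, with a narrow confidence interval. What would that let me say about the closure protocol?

On its face, the closure protocol gets patients home about four hours sooner. Your clock also includes waiting before the procedure, so could scheduling explain that? Typical waiting would have to shrink by hours just as you switched, and nothing you describe suggests that, with the same eligibility and same-day aim throughout. Meanwhile, prescribed recovery drops from eight hours to three, which readily accounts for a four-hour saving. Ordinary variation in the lists might nudge the estimate, but would hardly create it.

So the straightforward reading holds. You can report that, in this before-and-after audit, suture closure with earlier mobilisation shortened median stay by about four hours, with similar observed complications.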